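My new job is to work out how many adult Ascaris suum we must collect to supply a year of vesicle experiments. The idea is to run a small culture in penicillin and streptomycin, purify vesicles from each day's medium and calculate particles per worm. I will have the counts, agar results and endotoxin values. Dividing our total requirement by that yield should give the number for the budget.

The division is easy, but I need the yield of harvests we could actually use. None of my planned data tells me whether mycoplasma are present. They rarely show on ordinary plates, don't register as endotoxin, and stay with vesicles through purification. How far they shift particle counts is unknown, so I can't just subtract an allowance.

The proposed medium is also wrong for this worm. Adult Ascaris cultures need ciprofloxacin to keep mycoplasma out, even if that has only had passing mention. Penicillin has no target in a wall-less organism, and streptomycin is often tolerated. I'll put ciprofloxacin and amphotericin B alongside those two, for washing as well as culture. It isn't known whether the drugs change vesicle output, which is a reason to measure yield under the conditions we'll use all year.

I'll run a mycoplasma kit, with its controls, on each day's medium. A positive means setting that harvest aside, confirming by PCR, and treating and testing fresh worms. The budget will rest only on harvests that clear both the kit and the plates.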